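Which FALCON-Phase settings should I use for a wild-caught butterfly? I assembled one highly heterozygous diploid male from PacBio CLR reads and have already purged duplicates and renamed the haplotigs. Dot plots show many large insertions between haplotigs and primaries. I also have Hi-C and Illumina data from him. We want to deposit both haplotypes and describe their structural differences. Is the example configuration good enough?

Make placement keep whole haplotigs. Open the script that converts alignment coordinates to placements and have it write 0 as the haplotig start and the full haplotig length as the end for everything it places. Continue to take the position on the primary from the alignment.

Otherwise, anything outside the outermost matches disappears at mincing, without warning. With insertions like yours, that can be a few percent of the assembly, concentrated in the sequence you want to describe. Alignment chaining won't recover it.

Losses vary and the evidence is narrow, so check your own version. Subtract minced length and any unplaced haplotigs left out of it from the combined input. If the default leaves only a tiny deficit, don't bother editing.

Also run Merqury before and after phasing, supplying both phases together afterwards. Growth in missing k-mers at half the homozygous depth signals lost heterozygous sequence.

Emit both formats. Pseudohaplotypes suit scaffolding but copy the primary where no haplotig exists, so call differences from unzip-style haplotigs against phased primaries. Check interesting breakpoints with long reads, because retention doesn't guarantee correct positioning.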